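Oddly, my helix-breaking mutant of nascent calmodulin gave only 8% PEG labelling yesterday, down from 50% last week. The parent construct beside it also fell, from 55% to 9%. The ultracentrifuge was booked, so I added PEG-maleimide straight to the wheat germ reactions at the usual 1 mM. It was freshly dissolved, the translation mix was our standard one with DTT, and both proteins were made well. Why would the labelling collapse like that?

The DTT almost certainly consumed your PEG-maleimide. Your usual spin leaves it behind in the supernatant, but wheat germ reactions typically contain around 2 to 4 mM DTT. With two thiols per molecule, that is a large excess over 1 mM maleimide, even before counting the extract proteins. This explains why both constructs fell together, so yesterday's numbers say nothing about the mutation.

Repeat with your normal sucrose cushion, drain the tubes well and resuspend in DTT-free buffer at pH 7 to 7.5, keeping the usual salt and magnesium. To confirm the cause, split one parent reaction and label half directly and half after pelleting. You should get roughly 9% and 55% again. If both stay low, test the PEG-maleimide on a purified single-cysteine protein, since damp powder can be inactive even when freshly dissolved.

When the ultracentrifuge is booked, pass the reactions through a spin desalting column equilibrated in cold labelling buffer, twice for thorough DTT removal. Extract proteins will come through, so check that the parent reaches its usual value. A Sephacryl S-300 or S-400 spin column is better if they interfere, as it removes much of the soluble protein too. I wouldn't just add more PEG-maleimide, because the effective dose would be uncertain and that much PEG distorts the gel.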